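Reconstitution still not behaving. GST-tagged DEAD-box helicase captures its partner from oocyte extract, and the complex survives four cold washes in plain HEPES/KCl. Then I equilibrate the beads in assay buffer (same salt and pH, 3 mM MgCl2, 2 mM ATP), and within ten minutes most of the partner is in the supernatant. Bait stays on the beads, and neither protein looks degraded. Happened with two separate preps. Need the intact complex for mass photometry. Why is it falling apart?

Most likely magnesium and ATP are letting the helicase cycle and release its partner, or the RNA bridging them. DEAD-box interactions often depend on nucleotide state, with some partners needing nucleotide and others displaced by it.

Split the beads into plain buffer, magnesium alone, and magnesium with 2 mM ATP, ADP or AMP-PNP, all at the same temperature, and blot the supernatants after ten minutes. Release only with ATP implicates hydrolysis, while release with AMP-PNP too suggests nucleotide binding suffices. The first two samples test warming and magnesium.

For mass photometry, stay in plain HEPES/KCl, or use magnesium plus AMP-PNP if the complex tolerates it. If partner still leaks off in plain buffer, 1 mM EDTA may help by stalling residual turnover, provided the complex doesn't need divalent metals. Elute by cleaving off GST if possible, since it dimerises, and dilute to 10 to 20 nM immediately before measuring. If dilution separates the complex, crosslink lightly with BS3 first.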